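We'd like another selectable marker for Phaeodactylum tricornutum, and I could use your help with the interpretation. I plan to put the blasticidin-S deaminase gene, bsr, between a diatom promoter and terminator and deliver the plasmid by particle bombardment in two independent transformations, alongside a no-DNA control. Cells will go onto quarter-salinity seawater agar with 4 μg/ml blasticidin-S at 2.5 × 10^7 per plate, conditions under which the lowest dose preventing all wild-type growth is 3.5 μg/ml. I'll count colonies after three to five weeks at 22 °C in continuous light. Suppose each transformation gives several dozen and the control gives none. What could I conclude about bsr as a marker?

Let's follow what a cell needs to form a colony here. Blasticidin-S stops translation, and the bsr enzyme deaminates it to an inactive product. A cell that takes up and expresses the gene should keep dividing while its neighbours stop, so colonies only on the plasmid plates are what we expect from a working marker.

We might first worry that 4 µg/ml is only about 14% above the lowest fully inhibitory dose. Blasticidin activity depends on salinity and cell density, and the drug could weaken over several weeks in the light. But the threshold was measured under these plating conditions, and our no-DNA cells face the same medium and incubation. For escapes or spontaneous mutants to explain the result, they would have to arise by the dozen in both transformations and never in the control. That is very unlikely with comparable numbers of cells plated.

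We could also ask whether resistant cells detoxify the agar and shelter untransformed neighbours, which the control would not show. That might produce a few satellites around established colonies, but it requires real bsr transformants in the first place. It could inflate the count slightly without changing the conclusion. Likewise, brief expression from unintegrated DNA is unlikely to support the many divisions needed for a visible colony.

So we can conclude that bsr works as a selectable marker in Phaeodactylum tricornutum with this promoter and terminator, giving several dozen resistant colonies per transformation with no detectable background at 4 µg/ml on quarter-salinity agar. We would restreak a sample on fresh blasticidin and confirm bsr by PCR as the normal follow-up for individual lines, and keep the same salinity and plating density when using the marker.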